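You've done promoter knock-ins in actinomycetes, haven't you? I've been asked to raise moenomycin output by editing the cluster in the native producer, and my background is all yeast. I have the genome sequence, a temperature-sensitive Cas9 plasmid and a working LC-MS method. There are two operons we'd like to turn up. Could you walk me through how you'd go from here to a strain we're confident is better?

I haven't done bench work myself, but I would insert constitutive promoters ahead of the two operons, both singly and in pairs. Output depends on the balance between operons, so a poor single edit may still work well in a pair. Allow three to four months.

- Establish the baseline. Measure parental moenomycin A over about ten days, typically in negative ion mode. Extract the mycelium with methanol, since much of the product stays cell-associated.

- Design the edits. Try kasOp* and the usually weaker ermEp*, including mixed pairs, because strongest isn't always best. Include a ribosome binding site, check start codons and preserve divergent promoters. Unlike yeast, you need homology arms of 1 to 2 kb on the plasmid. Choose two guides per site whose targets the edit destroys.

- Conjugate from E. coli ET12567/pUZ8002. Heat-shock spores at 50 °C for ten minutes, mix with washed donor and plate on MS agar with 10 mM magnesium chloride at 30 °C. Overlay after 16 to 20 hours with nalidixic acid and your selection antibiotic. Include guide-free and Cas9-free controls to distinguish Cas9 toxicity from poor transfer.

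- Cure and verify. Passage without selection at 37 to 39 °C and identify sensitive colonies from single spores, since mycelium can carry mixed genotypes. Amplify from outside both arms and sequence the product, then repeat for the second operon.

- Compare performance. Run three independent clones per design against the parent, in triplicate flasks on three occasions. Measure titer against a standard, dry weight and transcript levels relative to hrdB. Even nominally constitutive promoters can start production later and sustain it longer, so the parent's best harvest day may underrate a good clone. Yours may not shift, but check by sampling each strain until its titer plateaus. Watch intermediates too, since a buildup reveals the next bottleneck.

I would call the strain better once the gain exceeds run-to-run variation, appears in independent clones and survives five unselected passages. Sequence the winner's genome, because Streptomyces can lose large stretches of its chromosome ends, and freeze spores early.

If Cas9 proves toxic, use the same arms for conventional double crossover. If transcription rises but titer doesn't, try a weaker promoter on one operon, add an extra integrated cluster copy or improve precursor supply through the medium.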